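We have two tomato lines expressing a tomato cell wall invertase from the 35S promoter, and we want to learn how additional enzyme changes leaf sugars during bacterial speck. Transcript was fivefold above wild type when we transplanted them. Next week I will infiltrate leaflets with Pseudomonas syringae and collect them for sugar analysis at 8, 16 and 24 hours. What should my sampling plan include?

Split every sugar sample, reserving powder for invertase RNA and protein assays that detect native and introduced copies together. Include untreated and time-matched mock leaflets of all genotypes, and use references that infection leaves steady.

For each harvest, overexpression equals infected transgenic level divided by infected wild-type level. Attribute sugar differences to extra invertase only where that excess holds.

Your transplanting figure cannot substitute, because wild type may catch up by inducing its own gene, while 35S output may sink, stay level or climb. Nobody knows why labs see different responses, so measure yours.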